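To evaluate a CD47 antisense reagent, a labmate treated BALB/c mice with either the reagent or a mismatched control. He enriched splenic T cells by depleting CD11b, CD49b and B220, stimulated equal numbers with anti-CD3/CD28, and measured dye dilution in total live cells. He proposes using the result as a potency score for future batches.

His score may partly measure NK cells. Immature ones lacking those three markers escape depletion, and reducing CD47 can increase their numbers and their division in these cultures. He should stain both groups after isolation and at harvest for CD3, CD4, CD8, NKp46 and CD122. The last two replace NK1.1, which is unusable in BALB/c mice. He can then compare carryover, seed equal CD3+ numbers and score division within NKp46-negative CD4+ and CD8+ cells. The limited evidence concerns C57BL/6 mice, so his own stains must show whether this strain behaves similarly.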